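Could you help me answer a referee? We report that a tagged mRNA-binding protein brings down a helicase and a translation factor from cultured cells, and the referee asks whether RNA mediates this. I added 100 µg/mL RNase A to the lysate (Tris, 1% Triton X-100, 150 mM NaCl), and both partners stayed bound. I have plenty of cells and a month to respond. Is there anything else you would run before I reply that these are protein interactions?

Yes, I would repeat the digest in higher salt. In your buffer, RNA inside a compact particle can escape even that much RNase, so your blot fits either answer.

Divide fresh lysate into three pairs at 150, 450 and 600 mM NaCl. Add your usual RNase dose to one tube per pair and mock-treat the other. Raising salt only in the washes will not substitute, because the particle has to open while the enzyme is there. Try 30 minutes at 25 °C as a first guess, and check how much RNA remains, since salt changes enzyme activity too. Then pull down and wash everything the same way, aiming for four independent repeats.

For each salt, express the digested partner-to-bait ratio as a fraction of the mock value. If the helicase, say, falls only in the high-salt digests, report a protected RNA bridge. If the translation factor stays in those same tubes, you have good support for a protein-mediated association, though not for direct binding. Should either vanish from the mock tubes, try about 300 mM. Nobody knows how common this protection is, so your original reading may yet hold.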